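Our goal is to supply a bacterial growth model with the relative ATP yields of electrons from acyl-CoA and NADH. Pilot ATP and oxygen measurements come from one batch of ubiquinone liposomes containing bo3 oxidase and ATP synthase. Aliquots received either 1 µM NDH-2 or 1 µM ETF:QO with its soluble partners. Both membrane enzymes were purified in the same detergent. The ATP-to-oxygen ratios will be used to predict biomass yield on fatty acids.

The pilot ratios will not enter the model. Adding ETF:QO to completed vesicles can depress ATP synthesis from roughly 0.5 µM while respiration continues, whereas 1 µM NDH-2 is tolerated. Fatty acids would therefore look misleadingly poor as fuel.

We will repeat both measurements using vesicles in which ETF:QO, bo3 oxidase and ATP synthase were incorporated together before cholate removal. Because tolerance may differ between preparations, each batch must match the NADH-driven ATP output of vesicles lacking ETF:QO. Ratios will then be calculated from gramicidin-sensitive ATP and substrate-dependent oxygen uptake.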